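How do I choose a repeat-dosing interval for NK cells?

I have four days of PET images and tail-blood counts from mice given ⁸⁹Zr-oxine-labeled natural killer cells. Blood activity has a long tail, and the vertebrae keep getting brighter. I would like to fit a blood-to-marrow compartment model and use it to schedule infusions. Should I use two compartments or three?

Best answer: Fix the input first. Zirconium escaping from dead cells inflates both curves, so either model could space your infusions too far apart. A free-isotope control would show the problem without curing it.

Repeat the experiment with intramuscular deferoxamine, 50 mg/kg, given 30 minutes before infusion and three times daily until imaging ends. It sends most released metal into urine, apparently sparing label inside live cells. Keep an untreated comparison group. Fit the treated curves once the area under the blood curve roughly matches that from donor-specific qPCR.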